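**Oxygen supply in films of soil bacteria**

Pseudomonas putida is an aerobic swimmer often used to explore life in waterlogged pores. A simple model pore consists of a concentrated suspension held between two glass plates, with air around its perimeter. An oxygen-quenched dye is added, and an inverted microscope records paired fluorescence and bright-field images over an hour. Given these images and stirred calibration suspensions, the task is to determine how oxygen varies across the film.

Swimmers that stall without oxygen sink, and their sediment dims the dye, making an exhausted centre appear oxygenated. Stirred standards cannot reproduce this layer. Species differ, so first check at high magnification for immotile, settled central cells. Outline that core in every bright-field frame, mask it and report it as inferred anoxic. Only in the surrounding motile shell, apply c/c_sat = (F₀/F − 1)/(F₀ − 1), where F is background-corrected intensity divided by the air-saturated signal and F₀ is its anoxic value. Verify that oxygen nears zero at the boundary, since cells can settle for other reasons.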